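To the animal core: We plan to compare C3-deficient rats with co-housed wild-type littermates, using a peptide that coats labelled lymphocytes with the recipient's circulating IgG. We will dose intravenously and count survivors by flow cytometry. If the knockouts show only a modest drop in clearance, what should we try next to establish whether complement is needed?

Most people would question genetic background or housing, but co-housed littermates cover both. My concern is that a lifelong deletion can disturb other functions, whose loss then gets charged to the intended one. In yeast, eliminating a mobile element's integrase to stop DNA insertion also removes that protein's separate help with recombination.

Your peptide borrows each rat's antibodies. If the knockouts make less suitable ones, even a modest gap overstates complement's contribution. This is suspected for protein A in mice, and needs testing in your rats.

Next, give both genotypes one batch of polyclonal IgG before challenge, with peptide and vehicle groups for each. Matching total IgG won't do, because subclasses can differ greatly in activity. Mice receive 1 mg a day before cell transfer, so pilot a rat dose. Keep unsupplemented groups alongside, and consider crediting C3 only if the gap survives.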